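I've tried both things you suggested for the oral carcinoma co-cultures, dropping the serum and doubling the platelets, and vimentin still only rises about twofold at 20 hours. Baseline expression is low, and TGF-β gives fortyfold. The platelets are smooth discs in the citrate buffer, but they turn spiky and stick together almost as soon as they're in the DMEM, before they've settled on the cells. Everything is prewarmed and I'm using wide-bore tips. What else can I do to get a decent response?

DMEM's 1.8 mM calcium is probably letting the platelets activate before they reach the cells. Add EGTA immediately before the platelets, starting at 2 mM (9.6 µL of 100 mM stock in 480 µL final). The window is narrow, and more than 3 mM can abolish induction. Your optimum may differ, so test 0, 1, 1.5, 2, 2.5 and 3.5 mM with buffer, platelets or TGF-β. Choose the dose giving the most platelet-induced vimentin without changing baseline, attachment or the TGF-β response.

If clumping persists, suspect residual plasma, which can generate thrombin. Add another wash with 1 µM PGE1, then rest them for 30 minutes in calcium-free HEPES-Tyrode's with 0.35% BSA and 0.02 U/mL apyrase. The other suspect is pH, because DMEM turns alkaline in air. Equilibrate it in the incubator and add 20 mM HEPES.

To distinguish these, watch platelets for ten minutes in your usual DMEM, equilibrated DMEM, calcium-free DMEM, and DMEM with 1 to 2 U/mL hirudin. If hirudin prevents clumping, it's thrombin, and better washing is preferable because hirudin also blocks tumour-driven thrombin activity.

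Preventing clumps may not restore the response, though, because platelet TGF-β is released mostly latent. If vimentin stays low, test releasate from thrombin-stimulated platelets with and without transient acidification (HCl for ten minutes, then neutralise). A strong response only after acid means that TGF-β activation is limiting. In that case, favour contact by spinning platelets onto the cells at 100 g for five minutes, and read at 48 to 72 hours. If both are weak, too little TGF-β is being delivered, so use the same platelet number in less medium.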